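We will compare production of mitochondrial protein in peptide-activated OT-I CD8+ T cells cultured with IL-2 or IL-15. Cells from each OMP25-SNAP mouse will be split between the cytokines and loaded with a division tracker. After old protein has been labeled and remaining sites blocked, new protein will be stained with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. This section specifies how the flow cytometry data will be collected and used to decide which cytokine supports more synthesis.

The primary endpoint will be green signal acquired immediately after two or three cold washes, with cells held on ice. The customary warm washout is excluded because autophagy erodes the signal within 30 to 60 minutes. A cytokine that accelerated clearance would seem to suppress synthesis, however well the samples were synchronized.

Cells will be stratified by division and old-label brightness. In each stratum, we define S(t) as the median minus that of tag-negative cells handled on the same schedule. Cytokines will be compared on S(0) within each mouse, acknowledging that it also reflects prior turnover.

The secondary endpoint will be retention, S(t)/S(0), after 30, 60 and 120 minutes at 37°C in vehicle or 20 nM bafilomycin A, added directly after staining. A late-appearing dim population that the inhibitor reduces will be classified as clearing its label.

Because the cold procedure is an unoptimized precaution, each run must show clear initial separation from tag-negative and freshly blocked controls. Runs that fail will be repeated with extra washes or less dye.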